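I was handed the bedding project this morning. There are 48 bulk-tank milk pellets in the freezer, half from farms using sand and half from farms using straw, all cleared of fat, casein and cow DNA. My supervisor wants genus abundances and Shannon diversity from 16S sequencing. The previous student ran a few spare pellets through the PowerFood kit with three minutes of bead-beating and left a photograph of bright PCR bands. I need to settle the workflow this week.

Those bands tell me there was enough DNA, but not whose. Beads alone can shortchange Staphylococcus and Streptococcus and lower Shannon diversity without dimming a band. Since proportions are my whole result, I want the walls weakened first.

I'll suspend each pellet in 450 µL MBL with 100 U mutanolysin and lysozyme at 25 µg/mL final, my reading of an ambiguous published dose. After 30 minutes at 37 °C, I'll add 10 µL proteinase K at 12.5 mg/mL for 30 minutes at 55 °C, shaking at 350 rpm throughout. Then come 10 minutes at 70 °C, beads and the column.

How hard should I beat? I can't assume the maximum is best. I'll digest a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, then try 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s, iced halfway. Whichever lands nearer the known composition wins.

Not every lab sees the same enzyme effect, so I'll also extract spare milk with and without digestion and see whether the shift exceeds replicate scatter.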